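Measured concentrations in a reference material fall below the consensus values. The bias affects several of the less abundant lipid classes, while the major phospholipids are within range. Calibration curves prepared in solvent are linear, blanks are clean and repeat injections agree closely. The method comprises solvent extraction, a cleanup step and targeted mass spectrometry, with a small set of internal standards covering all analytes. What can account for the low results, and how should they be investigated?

The likeliest cause is class-selective loss during cleanup or extraction that the shared internal standards do not track. Linear solvent curves and repeatable injections cannot detect this.

Spike representatives of the affected classes before extraction, before cleanup and after cleanup, subtract endogenous signal, and compare with solvent standards.

- Loss during cleanup should show up in the discarded fraction. Adjust the solvents, back-extract or replace cleanup with dilution.
- Loss during extraction calls for a second extraction or a more suitable solvent.
- A low final spike indicates ion suppression, so dilute or improve the separation.
- If all spikes recover, check calibrant concentrations, response factors and whether the consensus sums isomers that you resolve.

The lasting remedy is at least one labeled standard per class, added before extraction, with standard addition as the fallback.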